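To separate ATP hydrolysis from DNA binding, biochemists use a mutant of the yeast complex that recognises replication origins. It supposedly loses only hydrolysis. Under stringent conditions it also loses ATP-stimulated DNA binding, a defect that footprinting misses, probably because that assay is gentler. Hydrolysis then seems more important than it is.

A mutant is thus known to be selective only as far as the tests of its remaining functions are sensitive.

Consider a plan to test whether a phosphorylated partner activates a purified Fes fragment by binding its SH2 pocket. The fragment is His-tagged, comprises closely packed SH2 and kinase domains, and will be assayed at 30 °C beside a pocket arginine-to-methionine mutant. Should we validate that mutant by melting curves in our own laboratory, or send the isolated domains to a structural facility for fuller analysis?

The targeted site shares its scaffold with a second working surface, and rearranging one can disturb the other. Ligand binding here matches hydrolysis, the activating contact matches DNA binding, and the melt is the forgiving test. An inactive mutant with a normal melt could persuade us, wrongly, that binding explains the entire loss.

Choose the facility, since what this case needs is finer resolution, where the yeast case needed harsher conditions. The Fes substitution preserves the fold but shifts interface signals even without ligand. Request ligand-free ¹H-¹⁵N HSQC spectra of both domains under identical conditions. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for each residue, flag lost peaks and values about two standard deviations above background, and map them onto the active-state interface. Changes there suggest damage without proving it. If they appear, base the conclusion on wild-type enzyme assayed with and without ligand.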